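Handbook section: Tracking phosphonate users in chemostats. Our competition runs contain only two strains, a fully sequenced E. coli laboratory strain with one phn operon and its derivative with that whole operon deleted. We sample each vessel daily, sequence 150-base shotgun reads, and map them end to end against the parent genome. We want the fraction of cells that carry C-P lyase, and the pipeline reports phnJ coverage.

1. Consider what else could match. In natural communities, short fragments of other proteins can inflate phnJ, so several required subunits must agree. These vessels hold only a known genome and its deletion derivative, so phnJ reads come from the intact operon and one marker is enough.

2. Divide phnJ depth by the mean depth of several nearby single-copy genes retained in both strains. Those genes represent every cell, and their proximity limits replication bias.

3. Report that ratio as the carrier fraction, with its counting error, because low counts are noisy.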